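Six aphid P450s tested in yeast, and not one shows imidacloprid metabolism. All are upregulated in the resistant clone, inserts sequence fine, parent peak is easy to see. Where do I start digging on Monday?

Start by finding out whether you have any working P450. Six blanks make me suspect something shared, and insect P450s often fold poorly or lack a good redox partner in yeast.

On Monday, start cultures for microsomes and request a known imidacloprid metabolizer, such as whitefly CYP6CM1vQ or Drosophila CYP6G1, to run in the same vector and strain. Then work through these in order:

- There may be little folded enzyme. Run reduced CO difference spectra, plus a western if they are tagged. A 450 nm peak is encouraging, while 420 nm alone suggests misfolding, although yeast pigments can mask low expression. Try inducing at 20 to 25 °C with 0.5 mM 5-aminolevulinic acid, then codon optimization.

- Electron supply may be poor. If you rely on native yeast reductase, coexpress an aphid or housefly reductase, ideally with cytochrome b5. Turnover of 7-ethoxycoumarin or a luminogenic substrate above vector shows that the pair works, though a negative proves little.

- The assay may miss slow turnover. A 1% conversion is invisible as parent loss, so look directly for 5-hydroxy imidacloprid at m/z 272 and the olefin at 254 by positive-mode LC-MS. Microsomes also bypass poor uptake into cells. Try 1 mg/mL protein, 10 and 100 µM substrate and an NADPH-regenerating system for two hours at 30 °C and pH 7.4, with vector and no-NADPH controls.

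- These may be the wrong genes, since resistant clones overexpress plenty of bystanders. Check whether piperonyl butoxide restores sensitivity in the aphids. If it barely helps, look for the R81T mutation in the nicotinic receptor β1 subunit.

The positive control is your best way to separate these. If it fails too, fix the system or assay. If it works and your candidates are folded and active on a probe, the negatives become believable. Should expression stay poor after one more round, move the two most abundant CYP6 or CYP4 candidates into Sf9 cells with an insect reductase.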